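Does soil that gives off less carbon dioxide decompose more slowly? After a dose of sugar, not necessarily. Gas derived from the soil's own organic matter can decline while ammonium production increases, possibly because microbes burn the sugar and go on mining the soil for nitrogen. Ecologists therefore do well to measure both flows.

Whenever living cells produce an indicator, a treatment may alter its output independently of the activity under study.

**Worked case**

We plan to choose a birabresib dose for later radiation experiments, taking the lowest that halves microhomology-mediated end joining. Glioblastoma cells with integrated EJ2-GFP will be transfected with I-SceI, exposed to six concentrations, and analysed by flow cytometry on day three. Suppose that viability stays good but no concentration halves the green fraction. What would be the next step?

It is tempting to raise the dose. However, green cells are to repair what gas is to decomposition, and the drug, like the sugar, may loosen the connection. Whereas the soil signal can read low, this one can read high, because birabresib can produce GFP here without the nuclease. The cause is uncertain, but the consequence would be to reject effective doses and carry an excessive one forward.

Repeat the series, including vehicle, with and without I-SceI for the same three days. If fluorescence without nuclease grows appreciably relative to the induced signal, set the curve aside and obtain a second kind of measurement. Pretreat cells for two hours, transfect a non-replicating reporter plasmid linearised in vitro, and read at 24 hours. At each concentration, normalise to a transfection marker and divide by the corresponding value for intact plasmid. Choose the dose from this curve, treating it as provisional because plasmids lack native chromatin.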